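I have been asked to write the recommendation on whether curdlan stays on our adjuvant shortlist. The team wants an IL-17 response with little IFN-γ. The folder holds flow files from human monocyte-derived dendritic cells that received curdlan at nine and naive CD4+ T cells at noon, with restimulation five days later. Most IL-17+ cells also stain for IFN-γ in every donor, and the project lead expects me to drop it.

Nine to noon is only 3 h of priming. Curdlan acts through dectin-1, which needs many hours to induce the integrin αvβ8 that activates TGF-β. These T cells probably began responding without that brake on IFN-γ, and five days together would not compensate. Every donor shared the schedule, so their agreement cannot reassure me.

Before recommending anything, I need each donor's dendritic cells split into unstimulated, 3 h and 48 h arms, then cultured 1:1 with naive T cells for five days. I will give extra 3 h wells active TGF-β1 at 20 ng/ml and follow TGF-β activity with reporter cells, including at T cell addition. After restimulation, I will record total IL-17+ frequency and divide double positives by all IL-17+ cells.

If longer priming and added TGF-β1 both turn that majority into a minority, we would have rejected curdlan because of our timetable. Even that would not establish its behavior in vivo. Today I can only write that 3 h priming gave mainly co-producers, possibly because TGF-β was not yet active.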